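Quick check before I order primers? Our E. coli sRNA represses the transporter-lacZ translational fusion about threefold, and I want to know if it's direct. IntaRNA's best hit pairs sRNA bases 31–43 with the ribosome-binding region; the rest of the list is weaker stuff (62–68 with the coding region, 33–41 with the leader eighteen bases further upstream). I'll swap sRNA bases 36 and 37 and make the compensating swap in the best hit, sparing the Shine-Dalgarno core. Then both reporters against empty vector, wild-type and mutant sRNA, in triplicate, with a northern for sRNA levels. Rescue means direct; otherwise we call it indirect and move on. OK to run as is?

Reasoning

The swap could destabilise the sRNA, but the northern will show that. The compensating change could alter translation even with the Shine-Dalgarno core spared, but each reporter has its own empty-vector baseline, so fold repression remains interpretable unless expression collapses. Titration of Hfq by the overexpressed sRNA could cause indirect repression, but would not readily mimic allele-specific rescue. A positive result should therefore be convincing.

A negative result depends on what else the swap disrupts. The hit at 62–68 is untouched. However, bases 36 and 37 lie within both 31–43 and 33–41, so the mutation damages pairing with the upstream leader as well as the ribosome-binding region, while the compensating change repairs only the latter. The two mRNA sites are about eighteen bases apart and could plausibly each bind a copy of the sRNA. A weaker predicted energy does not exclude function, since upstream pairing can block a translational enhancer or ribosome standby site, or promote decay.

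If both sites are needed, or the upstream one does the work, the mutant sRNA will repress neither reporter well, even though regulation is entirely direct. If either site suffices, rescue should occur, but wild-type sRNA will still repress the mutant reporter, muddying the expected pattern. Use of the second site is only a possibility, but the overlap makes it a credible route to a wrong verdict.

The design should be extended before ordering. Add primers for the compensating swap at the upstream site, checking in the predicted duplex which bases face 36 and 37, and build the upstream-only and double-compensated reporters. Run all four reporters against the same three plasmids. Rescue in any of them supports direct pairing and indicates which sites matter. Failure even in the double, with normal sRNA levels and reporter activity, would make indirect regulation more likely, though still unproven.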